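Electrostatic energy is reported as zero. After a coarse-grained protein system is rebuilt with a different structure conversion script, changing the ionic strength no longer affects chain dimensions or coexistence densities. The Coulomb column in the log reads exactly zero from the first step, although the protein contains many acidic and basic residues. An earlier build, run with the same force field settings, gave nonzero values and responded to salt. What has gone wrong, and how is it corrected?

The new conversion script has most likely written zero charges, or omitted them so that they default to zero. Salt enters these models by screening charge interactions, so an uncharged system cannot respond to it. Excessive screening would usually leave a small, fluctuating energy, whereas an exact zero means there is nothing to calculate or the term is not being evaluated.

To confirm this, inspect the charges actually loaded by the engine and compare them with the earlier build. In LAMMPS, dump q for each bead, and in OpenMM, print the particle parameters of the electrostatic force. Count positive and negative beads separately, because a net charge of zero can hide the fault.

If they are all zero, make the script assign charges by residue and rebuild. Most HPS-type models use +1 for lysine and arginine and -1 for aspartate and glutamate, while Mpipi scales these to 0.75 in magnitude. Follow your model's convention for histidine and the termini. In LAMMPS, you can also assign charges with the set type command after reading the data file. Check that the columns match the atom style and that the new script has preserved the residue type numbering, since a changed order would also corrupt the short-range interactions.

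If the loaded charges are correct, check whether the rebuild left the electrostatic force out of the system, or whether renumbered types now put charged residues in pairs with no Coulomb interaction. Comparing the old and new input files should reveal this. Failing that, use the working topology with the new coordinates, provided the bead order matches.

Verify the repair by evaluating identical coordinates in both builds. Every energy term should agree, and the Coulomb energy should change with ionic strength. The affected simulations need to be equilibrated and run again, because they sampled a different model. Finally, have the script check its charged bead counts against the sequence so that this cannot recur silently.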